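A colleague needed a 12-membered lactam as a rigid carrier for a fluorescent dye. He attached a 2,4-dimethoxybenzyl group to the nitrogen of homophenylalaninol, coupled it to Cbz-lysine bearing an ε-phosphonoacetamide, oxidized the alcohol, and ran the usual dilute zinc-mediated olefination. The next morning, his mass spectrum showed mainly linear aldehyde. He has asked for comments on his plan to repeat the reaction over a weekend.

Extra time is unlikely to rescue this substrate. Dimethoxybenzyl on the amide adjoining the aldehyde can block ring formation outright, probably because its bulk costs more than its folding effect gains. He should relocate it to lysine's ε-nitrogen, where it favors closure. That means reductively aminating Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN before adding the phosphonoacetyl group, then coupling unmodified homophenylalaninol. Oxidation and olefination can stay the same. Since the steric explanation has not been proved, he should confirm closure on a small portion first.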